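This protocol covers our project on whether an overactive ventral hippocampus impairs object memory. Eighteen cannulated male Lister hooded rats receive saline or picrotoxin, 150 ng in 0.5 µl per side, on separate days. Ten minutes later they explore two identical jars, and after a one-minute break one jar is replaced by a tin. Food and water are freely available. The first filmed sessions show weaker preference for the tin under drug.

1. Pause and pilot lower doses. Although published as subconvulsive, 150 ng can produce seizure signs in most unstressed rats, as can 100 ng. Findings vary between labs, so establish tolerability here.
2. Watch from infusion through testing, and rescore existing films. Log wet dog shakes, facial twitching, wild running, clonus and postural loss. Onset takes 5–30 minutes, overlapping the task. Only electrophysiology excludes nonconvulsive seizures.
3. Predefine exclusion for convulsions or under 5 seconds of exploration in either phase. Report every rat's signs and check whether the deficit follows them, since mildly affected animals remain.
4. Compare jar exploration during sampling and line crossings between treatments. A hyperactive rat may learn less about the jars.
5. Compare (novel − familiar)/(novel + familiar) between treatments, then test the treatment-by-object interaction and each object's time. Extra jar exploration suggests forgetting, while less tin exploration may reflect altered salience.
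6. Add counterbalanced muscimol, because even one-minute recognition can need the hippocampus, particularly dorsally.
7. If signs or reduced sampling persist, report impaired novelty preference and name both as possible explanations.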